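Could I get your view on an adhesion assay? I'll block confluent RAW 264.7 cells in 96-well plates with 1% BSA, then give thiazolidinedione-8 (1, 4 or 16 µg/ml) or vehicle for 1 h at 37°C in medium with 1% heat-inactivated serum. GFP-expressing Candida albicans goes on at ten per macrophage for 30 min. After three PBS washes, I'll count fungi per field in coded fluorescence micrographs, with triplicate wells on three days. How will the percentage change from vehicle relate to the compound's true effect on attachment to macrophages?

Let's begin with what we actually count: green fungi that remain after three washes. That depends on how well they bind, how many macrophages are there to hold them, and whether they can stay in the well some other way.

Suppose the compound did nothing to attachment. Could we still see a drop? We could if it killed macrophages and they washed away, but a false 30% reduction would need roughly 30% of the monolayer to disappear or stop binding. Exposure lasts only about ninety minutes at most, at modest concentrations. Killing by Candida generally takes hours of hyphal growth, so thirty minutes is too short for much damage, even at ten fungi per cell. Loss on that scale is unlikely, and a brightfield image of each field would reveal any gaps.

Next, some fungi will be swallowed at 37°C and will still glow. However, they had to attach first, so counting them mostly preserves the record of attachment. To distort the comparison, the compound would have to alter engulfment substantially, with many of the affected fungi otherwise being washed off. We have no particular reason to expect both. A calcofluor counterstain would distinguish external fungi if we wanted that detail.

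Finally, fungi stuck to bare plastic could add background and dilute the percentage change. With a confluent monolayer and BSA blocking, that contribution should be small.

So we should expect the percentage change from vehicle to track the true effect on stable attachment reasonably closely, in both direction and size. If attachment halves, we should count about half as many fungi per field, and if it is unaffected, counts should stay near vehicle. The count includes fungi engulfed after binding, and it won't tell us whether the compound acted on the macrophage or the fungus if both were exposed.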